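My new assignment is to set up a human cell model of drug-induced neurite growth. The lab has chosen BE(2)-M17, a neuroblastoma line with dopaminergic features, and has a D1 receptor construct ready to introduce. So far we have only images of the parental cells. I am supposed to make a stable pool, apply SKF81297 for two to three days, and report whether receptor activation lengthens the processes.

I'd be putting a dopamine receptor into cells that make dopamine. In rat PC12 cells, that pairing produces neurites without added agonist, apparently by self-stimulation, and selection doesn't cure it. If that happens here, a simple drug-versus-vehicle comparison could falsely suggest that D1 does nothing.

The evidence covers only one engineered line, so my first test is whether untreated D1 cells have longer processes than parentals and whether 10 µM SCH-23390 lowers that baseline. Meanwhile, I'll protect part of the pool with 10 µM haloperidol from transduction.

If the antagonist helps, I'll plate the protected cells still in haloperidol, wash well next day to free the receptor, and move them into 10 µM reserpine to deplete their dopamine. Both arms must stay in reserpine, or spontaneous growth could restart. My result is length per cell with 10 µM SKF81297 minus length with vehicle at 48–72 hours.

I'll need to pilot doses, washes and pretreatment for this host, checking viability and agonist rescue. Should reserpine fail where SCH-23390 works, I'll suspect leftover dopamine or ligand-independent receptor activity.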